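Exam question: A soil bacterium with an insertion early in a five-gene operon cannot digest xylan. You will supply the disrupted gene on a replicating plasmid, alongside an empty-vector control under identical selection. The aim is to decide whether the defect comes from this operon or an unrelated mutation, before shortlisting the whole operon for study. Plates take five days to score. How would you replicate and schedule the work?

Model answer: Antibiotic selection could affect digestion, but both plasmid strains experience it equally.

The design does place an intact sequence beside its broken counterpart, where exchange may restore neighbouring functions too. Single-gene plasmids can reactivate downstream genes, probably through recombination, and this misleads anyone assigning rescue to one gene.

Here, however, the decision concerns the whole operon. Expression from the plasmid, integration at the locus and removal of the insertion all restore functions of that operon. None would repair an unrelated mutation, so each gives the same answer.

I would therefore schedule one ordinary round of plating, with three independent transformants per plasmid, triplicate plates and a wild-type reference. On day five I would compare clearing zones, treating transformants as the replicates. Consistent rescue with the gene, and none with empty vector, would put the operon on the shortlist.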